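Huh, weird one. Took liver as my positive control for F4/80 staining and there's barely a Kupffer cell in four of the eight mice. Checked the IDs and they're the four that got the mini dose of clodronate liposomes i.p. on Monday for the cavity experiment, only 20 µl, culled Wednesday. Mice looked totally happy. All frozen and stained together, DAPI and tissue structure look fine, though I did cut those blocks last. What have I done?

You've most likely depleted their Kupffer cells. Liposomes given i.p. drain through the diaphragmatic lymphatics into the blood, where the liver takes them up very efficiently. Even 12.5 µl of the usual 5 mg/ml stock (0.0625 mg) can remove most Kupffer cells within a day, so near-complete loss two days after 20 µl is what I'd expect. Mice without Kupffer cells generally look perfectly well.

The less likely possibility is that cutting those blocks last affected the staining, through different drying times or reagent running short at the end of the row. Good DAPI and structure don't exclude that, so recut one treated and one control block, treated first, onto the same slide. Stain for F4/80 plus CLEC4F or Tim4. If both markers are missing only in the treated liver, the cells are gone. If F4/80 comes back, it was technical, and if only the second marker shows up, the cells are there and the problem is specific to F4/80. If you kept spleen, loss of red pulp or marginal zone macrophages would also support systemic spread, though a normal spleen wouldn't rule out liver depletion.

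If it's real, you can't yet attribute effects in this experiment to cavity macrophages alone, and the omentum may be partly depleted too. That matters less if you only need an empty cavity for a transfer. For the next round, 12.5 µl should clear the cavity with little inflammation, but still expect liver depletion. It's unclear whether any lower dose spares the liver. To check, try 5, 10 and 20 µl in two or three mice each, alongside PBS liposomes, and examine lavage, liver and omentum at 24 hours and at your intended challenge time. Mix the stock well and dilute each dose to 250 µl in PBS, because liposomes settle and 20 µl from the bottom of the vial can be a much bigger dose than intended.

Waiting two to four weeks lets the liver refill, but with monocyte-derived cells that may behave differently, and you'd need to check that cavity residents are still reduced. F4/80 and CLEC4F counts can then look normal, so also score Tim4, which replacements initially lack. The better test is to transfer 100,000 to 200,000 purified cavity macrophages back eight days after depletion to see whether they restore your phenotype. Use congenic donors, since some will also settle in the omentum. Meanwhile, use untreated liver as your staining control.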